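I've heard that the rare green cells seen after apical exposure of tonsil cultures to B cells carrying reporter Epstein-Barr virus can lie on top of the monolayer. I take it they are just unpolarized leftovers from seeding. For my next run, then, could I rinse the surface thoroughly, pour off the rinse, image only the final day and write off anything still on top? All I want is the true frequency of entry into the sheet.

The natural first move is to wash hard and ignore whatever remains above the monolayer. But that only gives true entry if none of those cells came out of the sheet, and I have assumed this without evidence. They are probably unpolarized, and they may have been there beforehand. Still, airway epithelia eject cells infected with rhinovirus or measles virus without losing their seal. I don't know that my cultures do likewise, but if they do, I would be pouring entry events down the drain. Counting every green cell risks the opposite error, and a dextran test won't distinguish the two.

So I need to preserve both position and timing.

First, I'll seed extra inserts, some to stay unexposed and some to fix earlier, beginning around when the reporter first shows. At each harvest I'll keep the rinse and look through it for green cells, using CD45 to rule out donor B cells.

Next, I'll stain the inserts for nuclei, ZO-1 and CD45 and scan from the membrane past the topmost cell. I'll draw the monolayer with the green channel off. Only then will I examine each CD45-negative positive in XZ and YZ. Sharing the neighbors' junctional belt makes it integrated, while sitting above that belt over monolayer cells makes it overlying. My percentage will be integrated positives out of all integrated cells, with overlying and doubtful cells in their own columns.

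Finally, I'll read the controls together. Matching numbers of surface cells with and without exposure would suit my leftover idea, although occasional expulsion could hide within them. Green cells on top from the beginning would support it too, unless they leave before turning green. Green cells that show up in the sheet and only later above it or in the rinse would point to real entry.

I'm dropping the shortcut. I'll keep the rinses and run the time course before writing off any cell.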